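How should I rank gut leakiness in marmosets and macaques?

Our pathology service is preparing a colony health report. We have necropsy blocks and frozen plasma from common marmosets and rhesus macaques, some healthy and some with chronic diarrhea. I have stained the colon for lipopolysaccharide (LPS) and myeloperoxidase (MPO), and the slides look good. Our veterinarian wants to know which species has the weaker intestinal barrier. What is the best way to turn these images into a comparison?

Best answer: Most people would average the staining for each species and call the higher one leakier. That can mislead, because the signal also depends on uptake, retention and resident cells. Healthy African green monkeys have more colonic LPS and MPO-positive cells than healthy rhesus, as much as some rhesus with chronic SIV infection. Yet their epithelium is intact and their peripheral nodes contain almost no LPS.

That observation rests on few animals and does not tell you what is normal for marmosets. You can find out as follows.

1. Use your healthy animals to set a separate baseline for each species and tissue. This matters most. Stain the groups together, adding chronically SIV-infected rhesus tissue as a positive control.
2. For LPS-core and MPO, calculate 100 × positive area / tissue area. Average about 9–12 fields at 200× per animal. Compare each sick group with its own healthy group, weighing the change against variation between animals.
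3. Stain for claudin-3 to see the barrier itself. Trace three or four stitched stretches of epithelium at 100× and calculate 100 × damaged length / total length.
4. Add a second microbial stain, such as polyclonal anti-E. coli, which can be sparse even where LPS is plentiful.
5. Apply both microbial stains to a distant lymph node, such as the axillary.
6. Check plasma LPS, soluble CD14 and intestinal fatty acid-binding protein from the same animals, using assays that work in each species.

Strong but stable colonic staining with continuous epithelium and clean nodes indicates local containment. Staining above the species' baseline, with breaks and microbial products in distant nodes, indicates barrier failure. Tell your veterinarian which pattern each group shows, and leave out any ranking by raw stained area.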